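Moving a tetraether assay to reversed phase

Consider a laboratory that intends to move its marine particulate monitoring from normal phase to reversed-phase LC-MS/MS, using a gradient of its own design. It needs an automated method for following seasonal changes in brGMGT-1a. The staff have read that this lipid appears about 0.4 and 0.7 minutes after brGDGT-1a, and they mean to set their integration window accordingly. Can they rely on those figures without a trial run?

No. Those offsets belong to one reversed-phase method and have not been established for other columns or gradients. They tell the laboratory where to look first. A misplaced automatic window could report an absence or integrate another lipid throughout the seasonal record.

The familiar alternatives are poor starting points. In normal phase, branched GMGTs trail their unbridged equivalents by about 20 minutes, while in reversed phase the isoprenoid GMGTs lead theirs by a few minutes. For a double peak just behind brGDGT-1a, the first rule is far too late and the second too early.

Set up the assay with a representative extract, as follows.

1. Find brGDGT-1a as [M+H]⁺ at m/z 1022.010. Hold the mass window near 3 ppm as a precaution, since the second carbon-13 isotope peak of brGMGT-1a is only about 9 ppm lower.

2. Display m/z 1019.994. Examine the first minute beyond brGDGT-1a, and then survey the entire trace.

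3. Check the fragments of each candidate against published MS/MS spectra. This is the deciding step, because the single-ring brGDGT-1b has the same formula as the target. Reject its peaks and retain those that match brGMGT-1a, wherever they fall. A double peak just after the anchor with no MS/MS earns only a provisional assignment.

4. If there is no clear match, run material known to contain brGMGT-1a before concluding that the extract lacks it.

5. Integrate all accepted peaks, including both halves of a qualifying pair. One workable measure is the sum of [M+H]⁺, [M+NH₄]⁺ and [M+Na]⁺, where present, divided by the area of an internal standard such as DGTS-d9.

6. Use this measure to compare brGMGT-1a between samples. True ratios to other lipids require response factors.

Write the offsets confirmed on the new gradient into the automated method, and then begin the seasonal series.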